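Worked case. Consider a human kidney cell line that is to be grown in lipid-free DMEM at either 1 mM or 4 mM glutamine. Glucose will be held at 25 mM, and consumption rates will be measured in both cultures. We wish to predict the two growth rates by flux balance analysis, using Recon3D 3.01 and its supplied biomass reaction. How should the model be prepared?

Begin by noting that the real culture has fewer inputs than the default model. Boundary reactions added for convenience can provide substances that a network has no means of building. Growth under default settings is therefore no proof that nutrients are connected to biomass.

In this case the break lies between real fatty acyl-CoAs and the placeholders Rtotal, Rtotal2 and Rtotal3. A triglyceride sink, running in reverse, ordinarily bypasses it. Once that is closed, lysophosphatidic acid and the phospholipids made from it are blocked, and both media appear unable to support growth. Reopening it credits both cultures with food they never receive. The model must be repaired before the comparison.

Close sinks, demands and all uptake except oxygen and medium components, leaving secretion bounds alone. Add three cytosolic reactions:

stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Rtotal-CoA ↔ Rtotal2-CoA

Rtotal-CoA ↔ Rtotal3-CoA

Test each donor with a temporary demand, since the pool needs all four. The octadecadienoyl isomer requires care because human cells cannot synthesise linoleate. Confirm phospholipid production and growth, then shut all uptake and verify that no ATP or carbon is generated. Now apply each culture's measured uptake rates and maximise biomass.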